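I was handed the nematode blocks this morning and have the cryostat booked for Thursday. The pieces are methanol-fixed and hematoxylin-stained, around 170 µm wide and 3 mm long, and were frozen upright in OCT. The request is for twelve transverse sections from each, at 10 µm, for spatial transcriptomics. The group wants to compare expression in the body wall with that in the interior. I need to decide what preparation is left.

With worms this fine, I would worry about tilt if I needed a lengthwise series. A degree or two can carry one end out of the cutting plane, which is the reason for re-embedding on OCT already cut flat.

But these are cross sections. A slight lean only makes each circle imperceptibly oval, and I need just 120 µm out of 3 mm. Extra handling would gain me nothing. I will mount the existing blocks, align their faces, trim to a complete ring of body wall, and collect twelve sections apiece.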